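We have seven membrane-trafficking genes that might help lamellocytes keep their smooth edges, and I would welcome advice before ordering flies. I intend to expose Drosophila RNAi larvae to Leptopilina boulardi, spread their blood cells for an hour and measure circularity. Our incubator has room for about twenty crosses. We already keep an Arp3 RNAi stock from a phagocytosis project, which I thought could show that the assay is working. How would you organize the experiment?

The usual approach is to reuse a plasmatocyte control such as your Arp3 line, but it will not report success in lamellocytes. Arp2/3 or WAVE knockdown deforms plasmatocytes while lamellocytes still look normal. That is not failed RNAi: WAVE is depleted, and the Arp2/3 inhibitor CK-666 also spares their shape. You could end up abandoning a working screen.

Order frl RNAi (VDRC 34412) instead. Like Rac2 or Cdc42 knockdown, it makes lamellocytes stellate and lowers circularity. Use luciferase RNAi (BDSC 31603) as your baseline.

For the driver, get Tep4-Gal4 (BDSC 76750). Despite its reputation as a progenitor line, it drives effective RNAi in lamellocytes.

Keep the crosses at 25°C, and after 48 hours swap the parents for wasps for two days. Bleed wandering larvae with melanized injection sites, spread the cells on concanavalin A, fix, and stain with anti-Atilla and phalloidin. Score Atilla-positive cells by 4π × area/perimeter² in three biological replicates.

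Set up sixteen Tep4-Gal4 crosses: two independent lines for each candidate, one for frl and one for luciferase.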